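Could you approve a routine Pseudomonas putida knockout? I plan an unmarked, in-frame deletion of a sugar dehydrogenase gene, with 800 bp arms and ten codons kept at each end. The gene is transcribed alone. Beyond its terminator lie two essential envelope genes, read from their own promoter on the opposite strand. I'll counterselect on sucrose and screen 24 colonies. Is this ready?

Essential neighbours always make me ask whether the DNA being removed serves them too. If it does, one deletion causes several losses, and the target is blamed for them all. That is probably why P. aeruginosa lbcA, ahead of the essential lolB and ipk, resists in-frame deletion yet accepts a gentamicin cassette facing along the operon.

For that to happen, the neighbours must depend on transcription starting in or passing through the target. Yours are read from the other strand on a separate message, so go ahead unmarked. Pick sucrose-resistant colonies, confirm vector loss, and screen by PCR from outside the arms. Without a fitness cost, about half should carry the deletion.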